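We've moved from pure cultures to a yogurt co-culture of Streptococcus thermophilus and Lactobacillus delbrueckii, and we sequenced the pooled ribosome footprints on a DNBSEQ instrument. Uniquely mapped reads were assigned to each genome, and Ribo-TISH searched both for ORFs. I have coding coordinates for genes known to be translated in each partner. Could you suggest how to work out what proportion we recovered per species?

Ribo-TISH's habit of calling short pieces within bacterial genes matters in mixed cultures too. Those pieces can share a gene's stop, so matching stops would exaggerate recovery. Instead, demand 70% overlap in both directions. For each species, run `bedtools intersect -u -s -f 0.7 -r -a known.bed -b orfs.bed | wc -l` and divide by its number of known translated genes. Make that your main figure, and show the results for `-f 0.01` and `-f 0.9` beside it. If the loosest figure is much higher, check the extra genes in a browser for truncated predictions.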